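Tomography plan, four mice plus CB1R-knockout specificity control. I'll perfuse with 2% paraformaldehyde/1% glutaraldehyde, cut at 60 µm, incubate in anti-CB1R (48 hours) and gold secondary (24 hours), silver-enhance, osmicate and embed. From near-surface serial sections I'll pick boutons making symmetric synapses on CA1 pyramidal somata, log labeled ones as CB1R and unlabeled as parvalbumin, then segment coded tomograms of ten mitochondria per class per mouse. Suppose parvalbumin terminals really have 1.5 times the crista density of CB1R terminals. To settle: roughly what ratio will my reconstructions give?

Your silver particles report accessible CB1R, so the parvalbumin class is defined only by absence of signal. The knockout shows that labeling is specific, but it cannot show that every CB1R terminal gets labeled. Missed CB1R boutons, or boutons from a third cell type, could therefore dilute the parvalbumin group.

Neither should be common here. Symmetric synapses on CA1 pyramidal somata come overwhelmingly from parvalbumin basket cells and CCK/CB1R basket cells. The latter carry abundant receptor, and although 1% glutaraldehyde limits antibody penetration, you are sampling near the surface and have several sections in which to detect each bouton's label. As a rough calculation, if 10% of unlabeled boutons had CB1R-like mitochondria, the ratio would fall from 1.5 to 1.45, and 20% would give 1.4. Even halving the difference would require half the group to be misassigned, which is implausible with this sampling.

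The crista measurement itself responds to osmicated membrane, and tomography's missing wedge obscures membranes in some orientations. That, along with shrinkage, affects absolute density, but both classes share the same sections and should be affected about proportionally. The silver lies mainly at the plasma membrane, so it should rarely obscure cristae. If the classes were really identical, you would expect a ratio near 1.

Your reconstructions should give roughly 1.4 to 1.5, with some sampling scatter among the four mice. The plan is sound as it stands, with unlabeled boutons followed through the series at depths where their neighbors are clearly labeled.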